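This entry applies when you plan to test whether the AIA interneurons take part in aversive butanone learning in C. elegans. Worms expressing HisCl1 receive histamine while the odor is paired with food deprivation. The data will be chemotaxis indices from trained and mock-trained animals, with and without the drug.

The usual choice is the most selective AIA driver, but such lines can learn normally on histamine even though AIA matters. Add a gcy-28d::HisCl1 line, in which histamine nearly abolishes learning. Because this driver also reaches other neurons, make a version with HisCl1 knocked down in AIA, using sense and antisense RNA under the long ins-1 promoter. Condition both versions on histamine, wash, and test without it. If the knockdown animals regain learning, conclude that AIA contributes, whatever the selective line shows.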